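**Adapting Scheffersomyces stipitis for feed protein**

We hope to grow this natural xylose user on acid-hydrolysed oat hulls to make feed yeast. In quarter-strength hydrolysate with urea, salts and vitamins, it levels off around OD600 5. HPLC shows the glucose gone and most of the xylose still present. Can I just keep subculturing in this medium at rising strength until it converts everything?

You could end up with a tolerant strain that still leaves xylose, since cultures that stop before using it are hardly selected on it. Run most lines with 10 g/L yeast extract to encourage dense growth through the xylose, and leave a couple on urea. Subculture to OD600 0.1 at most, so cell numbers can't shield them. Then screen isolates in strong hydrolysate with your cheap nutrients for xylose removal and biomass, as only some may cope. I'm extrapolating from limited evidence in engineered yeast, so first confirm by HPLC that extract gets your species consuming xylose.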